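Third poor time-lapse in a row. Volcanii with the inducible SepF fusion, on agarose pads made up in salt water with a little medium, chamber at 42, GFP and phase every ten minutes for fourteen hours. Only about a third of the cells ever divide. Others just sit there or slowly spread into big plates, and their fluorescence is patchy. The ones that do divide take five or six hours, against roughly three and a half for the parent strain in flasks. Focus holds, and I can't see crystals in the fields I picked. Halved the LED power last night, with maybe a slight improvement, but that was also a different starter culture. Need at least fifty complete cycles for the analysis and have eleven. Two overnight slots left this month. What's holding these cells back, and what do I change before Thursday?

My best bet is that the pads are starving the cells, with light damage on top. The big plates also suggest blocked division, possibly from excess SepF fusion or compression. In order of priority:

1. Make pads in full growth medium, including required supplements. Use about 1% agarose, leave air beside the pad, seal against evaporation and don't press the coverslip.
2. Keep the lower LED power and phase every ten minutes, but take GFP every twenty to thirty.
3. Use the lowest inducer concentration that shows rings, matched between culture and pad.
4. Load cells kept exponential for 12 to 18 hours, at OD600 0.1 to 0.3, onto prewarmed pads. If your inducer is tryptophan and the strain has trpA, add it only when diluting the starter, since induced stationary starters can carry over persistent foci, probably aggregates. SepF may not do this, so check for single bright spots before loading.

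Before Thursday, compare parent and fusion in flasks, with and without inducer. Also put both on old and new pads overnight in a 42°C incubator, then take snapshots. Poor growth only on old pads means nutrition, plates only in the induced fusion mean expression, and good growth everywhere points to light or chamber temperature, so measure that at the pad.

On Thursday, give some positions phase only to test light damage, and record at least 200 well-separated cells. Extend to eighteen hours if possible, since complete cycles need two successive divisions. If GFP still stalls them, use the last slot for phase timing with occasional fluorescence. Keep the original eleven separate, as their conditions differ.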